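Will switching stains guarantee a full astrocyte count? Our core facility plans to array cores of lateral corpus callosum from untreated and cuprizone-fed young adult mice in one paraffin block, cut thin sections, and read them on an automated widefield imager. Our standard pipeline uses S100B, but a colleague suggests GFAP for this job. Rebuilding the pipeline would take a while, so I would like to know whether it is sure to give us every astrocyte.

Most people would first keep S100B and refine the segmentation, but cleaner outlines cannot recover unlabeled cells. In thin paraffin sections from mice like yours, S100B can miss a third or more of lateral callosal GFAP-positive cells, with or without cuprizone, while labeling nearly all at the midline. Arraying the tissue does not remove that problem.

No, GFAP is not sure to give you every astrocyte. It detects cells that S100B misses, but its own coverage there is not established. Some of the extra cells might also be GFAP processes lying against other cells' nuclei. Don't assume that ALDH1L1 would close the gap either.

Include some midline cores as positive controls, and co-stain about three mice per group for S100B, GFAP and DAPI, ideally adding SOX9. In blinded z-stacks taken with identical settings, count confirmed astrocyte bodies lacking S100B. If the gap appears only in flat images, correct the scoring and keep S100B, with oligodendroglia excluded. If many confirmed astrocytes lack it, or the share differs between groups, rebuild around GFAP and report GFAP-positive cells.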